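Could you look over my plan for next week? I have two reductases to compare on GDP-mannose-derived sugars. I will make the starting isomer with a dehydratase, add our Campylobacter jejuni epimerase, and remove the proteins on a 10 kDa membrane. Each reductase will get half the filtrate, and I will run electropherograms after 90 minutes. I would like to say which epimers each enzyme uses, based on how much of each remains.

Build the comparison around products. In filtered mixtures like yours, epimers can disappear without being the reductase's substrate, so both enzymes could look broader than they are. Surviving epimerase is the likeliest reason, although it is untested, and spontaneous conversion or your reductase preparations could contribute.

First, add early samples, beginning within 5 minutes. Be suspicious if several peaks decline as a single product accumulates.

Second, reserve some filtrate for a no-reductase control. Compare products, cofactor turnover and free GDP to uncover comigration and degradation.

Third, test each enzyme with no epimerase at any stage. Use 0.1 mM GDP-mannose, 0.27 µM dehydratase, 2.6 µM reductase and 7.5 mM NADPH/NADP+ mix at 37 °C for 15 to 90 minutes. This tests the starting isomer. Anything formed only in the full mixture points to the other epimers, without identifying which.

Finally, if you can get a more selective epimerase, use a short incubation to offer fewer epimers. Identify product configurations where feasible, and credit each reductase only with the isomers you can match to its products.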